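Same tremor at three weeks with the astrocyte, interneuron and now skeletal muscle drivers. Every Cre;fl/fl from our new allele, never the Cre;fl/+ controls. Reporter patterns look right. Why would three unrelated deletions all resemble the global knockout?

My best bet is that the floxed allele is defective even without Cre. All your trembling mice carry two copies in every cell, while the Cre;fl/+ controls keep a wild-type copy, so a recessive hypomorph would resemble the global knockout with any driver.

First check whether Cre-negative fl/fl mice tremble at three weeks, ideally from a heterozygote intercross never exposed to Cre, and whether they make up the expected 25%. Compare their protein with wild type in brain and muscle, since qPCR can miss the defect. If they match the conditional mutants, you have a constitutive hypomorph, and these crosses cannot show where the gene is needed. If they are partly affected, attribute only the additional defect to Cre.

In either case, sequence the locus, and remove any retained selection cassette with Flp if it is FRT-flanked. Then retest, because even an intronic loxP site alone can impair expression. A disruptive loxP site means redesigning.

If those mice are normal, the deletion probably isn't confined to your target tissues. Recombination in the germline of the Cre-carrying parent can pass on a body-wide null allele that routine genotyping misses, although the remaining floxed copy would also have to be lost. A new allele that recombines unusually easily could do both kinds of deleting, in the germline and after trace early Cre expression, while the reporter at another locus looks right.

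Run a PCR that distinguishes wild-type, floxed and deleted alleles on brain, muscle and non-target tissues such as liver and spleen, including Cre-negative littermates. A deleted band without Cre establishes germline transmission. Widespread deletion only in Cre carriers suggests early or leaky recombination.

For germline deletion, pass Cre through the other sex and screen every breeder for the deleted band. For somatic leak, switch to CreER or viral Cre.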